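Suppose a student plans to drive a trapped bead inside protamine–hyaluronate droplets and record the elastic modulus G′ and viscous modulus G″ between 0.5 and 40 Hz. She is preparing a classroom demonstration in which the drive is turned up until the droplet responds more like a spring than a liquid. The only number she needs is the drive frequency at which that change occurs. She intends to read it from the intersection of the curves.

**When can an intersection mislead?**

It can mislead when its inverse angular frequency is taken as the slow relaxation time. With two modes fivefold or more apart, that value shifts toward the fast time once the fast-to-slow viscosity ratio passes roughly a quarter.

**Does that affect this demonstration?**

No, it does not. She needs the frequency where elasticity takes over, which the intersection gives by definition, whichever modes produce it.

**What should she do?**

She should plot log(G′/G″) against log frequency, interpolate where it rises through zero, and use that drive frequency.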